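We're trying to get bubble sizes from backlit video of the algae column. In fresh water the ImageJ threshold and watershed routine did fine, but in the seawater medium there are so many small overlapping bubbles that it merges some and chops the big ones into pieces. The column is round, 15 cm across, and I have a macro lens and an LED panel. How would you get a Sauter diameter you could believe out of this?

I'd fix the images first, because watershed can't reliably separate heavily overlapping bubbles. Salt suppresses coalescence, so the crowd of small ones is real.

1. Fit a flat-sided, water-filled box around the column to reduce distortion, and calibrate on a ruler inside at the focal plane.
2. Shorten the optical path by immersing a backlit white diffuser 15 to 20 mm behind the wall, keeping the gap at least three times the largest bubble diameter.
3. Expose for 1/5,000 s or less, start at f/4 to f/5.6, and aim for ten pixels across the small bubbles.
4. Take frames a second apart and hand-fit ellipses to every sharp bubble centred within a fixed region, collecting 500 to 1,000.
5. Calculate each diameter as (major² × minor)^(1/3), then d32 = Σd³/Σd². Bootstrap by frame for an uncertainty.

To automate it, train StarDist or Cellpose on your outlines and require agreement within about 10% on separate hand-measured frames. Always inspect the largest bubbles, since splitting a few pulls d32 down badly.

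Sampling near the wall tends to favour small bubbles. To check that, or if the images remain crowded, let bubbles rise from the centre through a wide tube into a flat, closed viewing cell filled with the same medium.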